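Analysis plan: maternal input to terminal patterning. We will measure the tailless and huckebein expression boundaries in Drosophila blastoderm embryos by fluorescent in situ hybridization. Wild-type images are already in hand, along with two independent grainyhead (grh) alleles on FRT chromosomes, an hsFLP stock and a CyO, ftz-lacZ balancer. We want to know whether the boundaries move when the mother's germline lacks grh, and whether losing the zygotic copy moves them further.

**Source of embryos.** We will make germline clones over an FRT GFP chromosome. The common 2R FRT ovoD chromosome is lethal over grh alleles, so the standard cross would give essentially no mothers. The transgene is probably inserted in grh, although this has not been mapped.

**Procedure.**

1. Cross hsFLP; FRT grh/CyO virgins to males carrying ubi-GFP on 2R with the same FRT.
2. Heat-shock larvae at 37°C for one to two hours on two consecutive days.
3. Collect non-balancer virgins and mate them to males lacking GFP. Wild-type fathers test maternal loss alone, while grh heterozygotes also remove zygotic function from half the clone-derived embryos.
4. Calibrate fluorescence against GFP and non-GFP stocks, then hand-pick GFP-negative embryos before fixation. Heterozygous germlines load GFP into every egg, so negative embryos come from mutant clones.
5. Hybridize the probes together to conserve material.

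**Collection size.** Nonrecombinant germlines keep producing eggs, so usable embryos will be scarce. A pilot will estimate the negative fraction, f, and the fraction recovered at the right stage, s. For a target of n embryos, we will screen n/(f × s).

**Genotype assignment.** Missing ftz-lacZ stripes will not by themselves define a zygotic null. The reporter may go undetected without maternal grh, possibly because Grh supports ftz expression, which could inflate the null class up to twofold. Half the clone-derived embryos from balancer-carrying fathers should stain. If clearly fewer do, we will validate another marker or record zygotic genotype as unknown.

**Controls and reporting.** Mothers that received no heat shock must lay essentially only fluorescent eggs. We will repeat with deficiency-carrying fathers and with clones of the second allele, since paternal tests cannot exclude linked maternal-effect mutations. We will compare closely staged embryos and report the full range of boundary positions.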